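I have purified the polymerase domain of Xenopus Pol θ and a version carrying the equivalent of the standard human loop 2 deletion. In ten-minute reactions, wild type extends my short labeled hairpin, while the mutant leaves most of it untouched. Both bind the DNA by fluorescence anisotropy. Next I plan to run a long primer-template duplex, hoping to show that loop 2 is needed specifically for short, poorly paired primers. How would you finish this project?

Check the deletion's boundary first. The customary cut takes out a primer-contacting arginine, R2448 in the fish enzyme, whose loss can explain poor hairpin extension without any role for the loop's body. Your duplex cannot separate those explanations, because a well-paired primer may tolerate one missing contact. Anisotropy can also look normal when the primer is misaligned.

1. Find that arginine in the frog protein by alignment, and inspect both endpoints on a DNA-bound Pol θ structure for other contacts.
2. Put only the arginine back into your current deletion.
3. Make a deletion confined to the disordered middle, preserving all contacts.
4. Substitute alanine for the arginine with the loop intact.
5. Run every protein on the hairpin through a thousandfold dilution series, and compare how much gives equal extension.

If both new deletions resemble wild type and the substitution is defective, credit the arginine. If they remain weak despite folding properly, the body probably matters.

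Evidence for this rescue is narrow, so let these constructs decide it for frog. Lesion bypass and cellular end joining would each need their own comparison.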